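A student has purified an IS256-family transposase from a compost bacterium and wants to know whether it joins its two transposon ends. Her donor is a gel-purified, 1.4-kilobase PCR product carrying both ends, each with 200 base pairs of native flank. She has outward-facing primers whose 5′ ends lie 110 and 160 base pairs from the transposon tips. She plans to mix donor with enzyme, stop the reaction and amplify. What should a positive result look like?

A junction forms when one end attacks the flank beside the other, linking them through a short spacer. Outward-facing primers then converge across that link, so the product measures 110 + 160 + spacer, or a little over 270 base pairs.

Amplification therefore depends on prior joining. Supercoiled plasmid donors can suppress that step for some such enzymes, making it worth cutting them beforehand. Her PCR product is already linear and holds no supercoils, so she should proceed as planned, include a no-protein control, and sequence the band to confirm the junction.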